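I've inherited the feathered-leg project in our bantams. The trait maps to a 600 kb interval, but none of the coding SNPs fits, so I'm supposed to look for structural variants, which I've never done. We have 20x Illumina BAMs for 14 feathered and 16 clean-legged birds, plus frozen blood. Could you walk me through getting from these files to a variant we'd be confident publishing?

Start in IGV, comparing several birds of each type across the interval for depth changes, clipped reads and abnormal pairs. Check OMIA too, since feathered legs have known causes near PITX1 (a deletion) and TBX5 (a noncoding SNP).

Next, run Manta and Delly, genotype candidates in all 30 birds, and keep those fitting your inheritance model. If nothing fits, revisit noncoding SNPs and try long reads on one homozygote per phenotype. Chicken red cells are nucleated, so 5 to 10 µl of blood yields plenty of DNA.

Confirm your best candidate by junction PCR and Sanger sequencing, adding ddPCR for duplications. Sequence missing from the reference can cause trait-linked clipping at intact repeats, so if a junction won't confirm, sequence long-range PCR products across each clipped site. Add any recovered allele to the reference and check that remapping clears every cluster.

Then genotype your birds and an independent set with a three-primer assay. Exact breakpoints and replicated association are publishable, while claiming causation needs functional evidence, starting with embryonic hindlimb expression.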